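How much does an experiment remove besides its target? Immunologists irradiate mice and replace their marrow to learn where a gene acts. In hosts lacking the enzyme iNOS, this can also stop inflamed lymph nodes from trapping lymphocytes, possibly because vessels dilate poorly. Cells that never arrived are then mistaken for cells that failed to multiply.

Enzymologists replace a serine with alanine to prevent its phosphorylation. At one site in phospholipase D1, this reportedly kills resting activity too, for unknown reasons, whereas glutamine spares it. In both fields, an unintended loss is charged to the process under study.

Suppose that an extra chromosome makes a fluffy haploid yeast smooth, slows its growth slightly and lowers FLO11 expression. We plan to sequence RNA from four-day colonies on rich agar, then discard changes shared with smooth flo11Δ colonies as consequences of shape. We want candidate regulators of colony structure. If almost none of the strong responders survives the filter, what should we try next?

The filter assumes that the control has lost just one property. If it has lost two, the consequences of both are assigned to the first. Here the deletion corresponds to the alanine or the marrow replacement, and colony structure is the intended target. But deleting FLO11 also alters many genes, including its own regulators TEC1 and MGA1, probably through feedback. An aneuploid that represses FLO11 can share this response regardless of shape, so the filter may discard the very regulators we want.

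Smoothness itself can change expression very little, so try a control that, like glutamine, disturbs less. Delete the cell wall gene CIS3 in the euploid parent, and confirm that two independent isolates are smooth and keep most of their FLO11 expression. Sequence them beside the parent, aneuploid and flo11Δ. Set aside as candidate shape effects only changes of similar size in all the smooth strains. Return those shared with flo11Δ but absent from cis3Δ to the candidate list, as consistent with a response to reduced Flo11.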